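A cell biologist would naturally assume that cells which crawl through a filter stay on its far side, ready to be stained. In long assays, some let go and land in the dish below. Staining then undercounts crossing, and the dish has to be counted too.

My other reading concerned rhamnolipids, surfactants that bacteria make. Their disappearance from culture fluid is easily taken as proof of good extraction into solvent. At the wrong pH, much is missing from both, probably caught in a protein layer at the boundary. Both assays overlook a third place where the target can end up.

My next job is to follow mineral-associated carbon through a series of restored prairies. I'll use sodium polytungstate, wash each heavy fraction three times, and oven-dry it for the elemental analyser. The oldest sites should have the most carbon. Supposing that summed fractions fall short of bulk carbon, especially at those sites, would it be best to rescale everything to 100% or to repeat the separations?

My accounting also has a third place, since carbon is allowed to be light or heavy but the wash water gets no entry. A selective loss distorts the shares as well as the total. That water is my equivalent of the dish and the boundary layer. I'd probably understate mineral-associated gains with age, and rescaling would hand some of the missing heavy carbon to the light fractions.

I should repeat, then, but without washing. I needn't chase the lost material or tune the pH, because I can keep it from leaving. Water mobilises organic matter from these sodium-loaded pellets, with three changes removing on the order of 10% of soil carbon. First I'll verify that my polytungstate is free of C and N, choosing a low-nitrogen grade. Then I'll aspirate each pellet, dry it at about 50 °C and homogenise it. Concentration and mass must both include the salt, so that its dilution cancels when I multiply them.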